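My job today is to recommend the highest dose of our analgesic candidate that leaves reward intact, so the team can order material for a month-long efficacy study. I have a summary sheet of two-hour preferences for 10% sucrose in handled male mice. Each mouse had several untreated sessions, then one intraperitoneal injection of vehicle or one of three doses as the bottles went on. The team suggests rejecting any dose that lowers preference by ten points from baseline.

That rule compares a first injection with no injection. The unfamiliar procedure alone can add enough water drinking to cost over ten points, so I might discard a perfectly good dose. Subtracting the vehicle change would not settle it, since a large, variable water response could hide a real drug effect.

I need the raw volumes, less empty-cage drip. If water climbed in every arm, vehicle included, while sucrose held, I cannot set a dose limit from this sheet.

In that case I will request a repeat after washout, allowing roughly a fortnight. We would collect three or four needle-free sessions, then give vehicle right before each daily session up to dosing. Skipping alternate days may leave the response intact. My signal to go is water, along with preference, back in its needle-free range on three straight injection days. Nobody has validated that threshold, so a concurrent vehicle arm must confirm that water stays low.

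I will then judge each dose against the closing vehicle sessions and that arm, looking for lost sucrose intake before calling anything a reward liability.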